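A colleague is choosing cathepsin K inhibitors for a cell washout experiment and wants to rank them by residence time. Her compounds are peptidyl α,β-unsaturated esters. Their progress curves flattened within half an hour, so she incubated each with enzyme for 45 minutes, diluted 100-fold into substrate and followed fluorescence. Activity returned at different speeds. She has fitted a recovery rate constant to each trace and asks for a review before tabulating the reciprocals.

Most people would take those reciprocals and sort them. That assumes the compounds are reversible, which a 45-minute incubation cannot establish. A mild Michael acceptor can silence an enzyme quickly through a complex that still dissociates, then take hours to attach permanently. Progress curves count both states as inhibited.

Before ranking, she should repeat the dilution after 1 and 12 hours of preincubation, provided enzyme and compounds survive that long. Each duration needs an equally aged vehicle control, because a fresh one makes ordinary enzyme decay look like inactivation. Known reversible and irreversible inhibitors should run alongside. Recovery, R, is the final rate divided by the matching control rate.

Compounds whose R stays substantial and stable can be ranked by residence time, with the tested period stated. Those whose R sinks towards zero belong in a separate group of provisional slow inactivators. If R is still falling, she should add later times. Because reversible compounds can also recover poorly, she should look for upward curvature and check for a persistent adduct by native mass spectrometry after removing free inhibitor.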